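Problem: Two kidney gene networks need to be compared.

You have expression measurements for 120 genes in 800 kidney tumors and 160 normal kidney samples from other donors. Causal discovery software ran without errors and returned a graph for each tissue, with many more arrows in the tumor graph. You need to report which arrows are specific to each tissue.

Likely cause: Extra samples expose weak shared edges, inflating the tumor graph.

Fix: Refit on many resamples and compare edge frequencies. For tumor-only arrows, bootstrap both tissues at their original sizes and rank by tumor minus normal. Do not trim the tumors here, since that usually erases more signal than bias. For normal-only arrows, subtract the frequency in 160-tumor subsets, drawn without replacement, from the normal bootstrap frequency. This preserves power in normal tissue and generally maintains or raises AUROC.

Check: False tumor-only calls can persist, so set cutoffs using simulations at your sample sizes.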